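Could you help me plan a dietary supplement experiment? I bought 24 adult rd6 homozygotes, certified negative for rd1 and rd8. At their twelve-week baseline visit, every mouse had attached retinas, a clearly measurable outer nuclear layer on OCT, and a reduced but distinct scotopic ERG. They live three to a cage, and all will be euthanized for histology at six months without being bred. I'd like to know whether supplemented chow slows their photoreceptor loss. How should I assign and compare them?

You can run a standard randomized comparison with these animals. The concern with bought-in rd6 mice is *Pde6b* rd10, an exon 13 mutation that rd1 testing overlooks. It causes trouble when carriers are mated and their homozygous pups lose the outer nuclear layer by six weeks. Every one of your mice still has that layer at twelve weeks, which rules out those homozygotes, and you will produce no offspring. Further genotyping need not hold up this experiment.

Since chow is shared, assign whole cages. Pair your eight cages by sex and average baseline thickness, then randomly give one cage in each pair the supplement and the other a matched control diet. Keep lighting and rack position balanced, and record food intake and body weight.

Choose outer nuclear layer thickness at six months as the primary outcome. Have someone unaware of the diets measure the same retinal locations used at baseline. Calculate each cage's mean change, compare diets within pairs, and report a confidence interval. Treat ERG and histology as supporting outcomes. With four cages per diet, a small benefit could go undetected.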